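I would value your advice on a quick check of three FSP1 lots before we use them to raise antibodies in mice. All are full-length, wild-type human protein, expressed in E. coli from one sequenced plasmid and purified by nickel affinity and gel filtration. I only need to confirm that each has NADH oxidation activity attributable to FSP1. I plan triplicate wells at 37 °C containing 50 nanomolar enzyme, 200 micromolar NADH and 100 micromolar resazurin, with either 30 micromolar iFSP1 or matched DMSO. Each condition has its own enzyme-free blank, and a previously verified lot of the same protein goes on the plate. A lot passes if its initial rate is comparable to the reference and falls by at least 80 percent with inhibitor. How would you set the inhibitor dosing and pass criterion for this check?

The inhibitor carries the burden of attribution here, because E. coli has its own flavoproteins that can pass electrons from NADH to resazurin. Two purification steps should leave little of them, and they would not be expected to share FSP1's sensitivity to iFSP1. A lot whose activity came mostly from a contaminant should therefore fail your 80 percent requirement, even if its uninhibited rate looked right.

Could a good lot fail as well? Sensitivity to iFSP1 depends on species, and mouse FSP1 responds poorly, but the mice enter your work only at immunization. The enzyme in the wells is wild-type human protein from a sequenced plasmid, so neither species nor a binding-site mutation is a realistic concern. At 30 micromolar, the inhibitor is in 600-fold excess over enzyme and above the concentrations normally needed to inhibit it. The exact residual rate depends on assay conditions, but your verified lot will show what this dose achieves on the same plate.

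A compound at that concentration can contribute an optical signal, and NADH can slowly reduce resazurin without enzyme. Your separate blanks account for both, while matched DMSO covers the solvent. Using initial rates avoids the distortion that comes from substrate depletion or further reduction of the fluorescent product. A dose series would tell you about potency, but you have no decision that depends on it, and three lots made from one plasmid give you little reason to expect it to differ.

I would keep the single 30 micromolar dose and your pass criterion of a comparable rate with at least 80 percent inhibition, calculated after blank subtraction. Decide beforehand what comparable means, with a rate within twofold of the reference being reasonable for an immunogen. If the reference itself misses the inhibition cutoff, treat the plate as invalid before judging any lot. I expect properly folded lots to pass comfortably, and you can run the check as you have planned it.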